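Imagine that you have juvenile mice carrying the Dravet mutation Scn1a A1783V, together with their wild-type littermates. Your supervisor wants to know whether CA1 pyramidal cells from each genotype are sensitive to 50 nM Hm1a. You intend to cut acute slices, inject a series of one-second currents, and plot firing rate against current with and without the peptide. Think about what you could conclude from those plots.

You could conclude very little from a lack of change, because those plots can look the same in cells that respond. Hm1a shifts threshold downward by a few millivolts, which probably tips marginal inputs into spikes while sparing the sustained rate.

So we make two other measurements. We hold at −60 mV, within ±50 pA, with synaptic transmission unblocked. We shock the Schaffer collaterals ten times at 1 Hz, choosing an intensity that gives four to six spikes, and we keep exactly that intensity in the peptide. We also give 10 ms pulses at rheobase and mark threshold at 10 mV/ms. Throughout, we watch the fiber volley and field EPSP, as some added firing may arise upstream.

Now notice how the genotypes behave. Wild-type pyramidal cells answer more of the shocks, whereas mutant ones show no detectable gain. Yet threshold falls in both. With shocks alone you would call the mutant insensitive, and with threshold alone you would overlook the difference. Collect both, and compare each genotype as a group with its own time-matched vehicle controls.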